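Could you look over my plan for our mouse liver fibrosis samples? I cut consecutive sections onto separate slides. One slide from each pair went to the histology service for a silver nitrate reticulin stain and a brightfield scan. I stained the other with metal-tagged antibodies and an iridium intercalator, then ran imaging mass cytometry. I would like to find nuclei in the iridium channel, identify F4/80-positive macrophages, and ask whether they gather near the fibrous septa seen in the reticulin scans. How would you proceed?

Your plan is sound, and you can segment on iridium as usual. Those two reagents cause trouble when silver nitrate is applied to a section already stained with the intercalator. Flakes containing both metals can then form and imitate nuclei. Your silver went onto a separate slide, so the stains never met, and there is no reason to restain or correct the nuclear channel.

1. Detect nuclei in the iridium image, and use your membrane markers to set cell boundaries. Review the masks in a few fields as you normally would.
2. Calculate mean marker intensities per cell and identify the F4/80-positive population.
3. Align each reticulin scan to its partner image, using vessels and tissue edges as landmarks.
4. Draw the septa on the scan and transfer those regions to the cell map.
5. Compare macrophage density near the septa with that in the remaining parenchyma, treating each mouse as one replicate.

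Consecutive sections do not contain exactly the same cells, so interpret the alignment at the level of tissue regions.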